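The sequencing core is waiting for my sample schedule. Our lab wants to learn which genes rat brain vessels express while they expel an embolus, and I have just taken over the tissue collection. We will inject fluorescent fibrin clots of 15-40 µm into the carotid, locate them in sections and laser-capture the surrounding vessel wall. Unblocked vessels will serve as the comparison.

The usual choice would be to harvest several days after injection, following mouse timing, but that could leave me nothing to aim the laser at. In rats, these small clots can be gone from vessels and parenchyma within 24 hours. I might even collect previously blocked vessels as controls.

Before promising samples, I will examine brains at 0, 1, 3, 6 and 24 hours. Little evidence lies behind that one-day figure, and our clots may differ. I will include a low, known dose of polystyrene microspheres in another color and discard animals in which few arrive. The clot-to-sphere ratio, divided by its starting value, will show roughly how fast my targets disappear, bearing in mind that fragments add counts. Capture must happen while enough remain.

Even then, I cannot call the result an expulsion signature just because clots later vanish. They might dissolve in the lumen, so I would need early or live imaging of wall crossing. For expulsion over days, I will capture vessels around microspheres and describe the genes as a response to beads.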